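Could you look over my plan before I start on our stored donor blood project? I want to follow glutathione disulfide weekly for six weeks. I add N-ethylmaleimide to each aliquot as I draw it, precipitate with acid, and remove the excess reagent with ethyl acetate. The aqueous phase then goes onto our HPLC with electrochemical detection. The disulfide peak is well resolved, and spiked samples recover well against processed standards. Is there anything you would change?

Keep your procedure. Ethyl acetate would be a serious problem if you were putting a large share of that extract into a glutathione reductase cycling reaction, where it suppresses most of the rate. That is when octanol extraction is worth adopting. Your detector measures the separated compound directly, so there is no enzyme to inhibit. Continue preparing standards alongside the samples, quantify by peak area, and correct for dilution. Include a blank and a spiked sample in each weekly run so that you can distinguish analytical drift from changes during storage.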